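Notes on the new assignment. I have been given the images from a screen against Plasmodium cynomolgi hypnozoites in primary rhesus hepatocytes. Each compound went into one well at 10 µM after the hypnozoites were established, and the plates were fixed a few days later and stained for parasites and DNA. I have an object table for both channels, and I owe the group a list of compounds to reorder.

I cannot just sort by parasite count. A damaged hypnozoite is counted until it is cleared, and clearance seems to need a healthy hepatocyte. A compound active at 1 µM but toxic at 10 µM could therefore look blank. I will reorder nontoxic compounds above 75% inhibition, plus everything costing roughly 20% or more of the host nuclei, whatever its parasite count. Those get retested at 1 and 0.1 µM, and most will probably be nonselective. This behavior comes from one vivax platform, so my dilutions must show whether it holds here.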